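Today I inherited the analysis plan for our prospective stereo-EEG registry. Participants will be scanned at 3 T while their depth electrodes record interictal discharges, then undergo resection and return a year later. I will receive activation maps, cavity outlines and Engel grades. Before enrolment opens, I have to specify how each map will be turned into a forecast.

These maps arise from modelling BOLD signal against discharge times picked up by metal contacts in the brain. Those contacts also dampen signal for about 1.75 cm around them, just where we suspect the focus. The activation that matters could therefore appear as a minor cluster.

That may be why patients often recover well after losing a minor cluster while keeping the dominant one. If I borrowed the two-way split used with scalp recordings, my forecasts of failure might be little better than a coin toss.

Among confident maps, then, I will forecast failure only where the resection misses every significant cluster. My primary Fisher's exact test will set these against maps with the peak removed, on Engel I–II versus III–IV. Two groups get their own rows and no forecast: those with only a lesser cluster removed, and those whose main cluster overlaps the cavity with its peak spared within 2 cm.

The basis is small and retrospective, and other groups report mixed results. I will prespecify a pooled sensitivity analysis and check whether resected minor clusters adjoin contacts.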